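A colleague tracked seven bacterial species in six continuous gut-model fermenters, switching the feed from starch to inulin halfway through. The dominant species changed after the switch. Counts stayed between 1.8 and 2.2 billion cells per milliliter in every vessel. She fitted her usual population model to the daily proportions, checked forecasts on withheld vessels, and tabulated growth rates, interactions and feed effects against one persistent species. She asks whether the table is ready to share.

Yes, her analysis can stand. Growth rates from a log-ratio Lotka-Volterra fit become suspect when total load swings widely, with the variance of load divided by its mean near or above 1. They can then stop matching an absolute fit even while interactions and perturbation effects remain useful. Her counts limit that variance to about 0.01. The species traded places while the total barely moved, so treating load as constant was appropriate. She should share all three sets of estimates, labeled as differences from her reference species.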